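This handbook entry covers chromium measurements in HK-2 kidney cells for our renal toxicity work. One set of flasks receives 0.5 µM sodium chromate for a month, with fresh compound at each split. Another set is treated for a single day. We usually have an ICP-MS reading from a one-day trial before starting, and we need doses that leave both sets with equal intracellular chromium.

A pellet's chromium reflects uptake, trapping as Cr(III) and dilution by division. Uptake per cell need not stay constant across passages, so day one cannot predict the plateau. A549 cells can settle near one third of their 24 h level despite redosing and slower growth. Evidence for that ratio is narrow, and HK-2 needs its own measurement.

1. Run the long exposure first, sampling weekly for two weeks, because the target must be an observed plateau.
2. Standardise harvest density, medium volume and time since dosing, since each can shift the reading.
3. Divide chromium amount by cell number times mean cell volume, and subtract untreated background, so that burdens are comparable.
4. Estimate the one-day dose as trial dose × chronic burden / trial burden. It may fall well below 0.5 µM.
5. Test doses on both sides at the chronic harvest density and interpolate, because proportionality is approximate.
6. Confirm the match in sister flasks at the end. Sample a day after feeding and just before refeeding to catch swings, and assay spent medium to detect depletion.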